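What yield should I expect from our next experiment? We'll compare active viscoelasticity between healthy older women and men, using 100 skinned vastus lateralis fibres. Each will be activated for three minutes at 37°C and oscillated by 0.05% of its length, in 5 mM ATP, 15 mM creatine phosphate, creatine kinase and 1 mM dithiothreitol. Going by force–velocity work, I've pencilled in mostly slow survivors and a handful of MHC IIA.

The usual fear is that warm fast fibres will exhaust their ATP, but your solutions regenerate it. I'm more interested in your forecast coming from a different manoeuvre. Survival records tell you how material coped with an entire treatment, and if you remove a harsh part of that treatment, the apparent weakness may largely disappear. Force–velocity work makes fibres shorten substantially and pulls them back, which, along with the way their ends are held, probably accounts for much of the deterioration. Your estimate is therefore likely to be far too gloomy, and could make you abandon a perfectly feasible fast-fibre comparison.

Expect about 95% of either type to be usable, as long as you pair those small oscillations with the right preparation. Treat both ends with glutaraldehyde and seat fresh T-clips on the treated tissue. Give one maximal contraction at 15°C, relax, restore sarcomere length to 2.65 µm, and take 1–2 minutes to reach 37°C. Exclude poor fits and tension drops above 10%. From 100 successfully mounted fibres of typical composition, pencil in about 33 MHC I and 52 MHC IIA, plus some hybrids.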